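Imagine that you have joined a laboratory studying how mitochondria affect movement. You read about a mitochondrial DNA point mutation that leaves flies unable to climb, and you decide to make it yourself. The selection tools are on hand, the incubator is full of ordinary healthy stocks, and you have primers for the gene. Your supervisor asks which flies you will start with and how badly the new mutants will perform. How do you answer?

You answer that you need to see the mothers' mtDNA first. It is tempting to take any healthy stock, but the paper described a mutation within one particular mitochondrial genome, and an innocent variant elsewhere may have been essential.

Consider CoI T300I. With leucine at position 109 of CoIII, another subunit of the same enzyme, adults die within days at 29 °C. With proline, they climb and live essentially normally. Proline is the common form, present even in the w1118 flies tested, so an unchecked donor will probably give you a healthy mutant.

So sequence your candidates across the mtDNA coding region, and pick the original lineage or its closest match with any required variant. Keep that lineage on the female side of every cross, because males cannot supply it. Confirm the mutation, its partner and homoplasmy. Backcross mutants and donor controls to a common nuclear background, and pilot the assay.

We know this for one pair of sites and cannot say how often it happens. For your allele, the sequence comparison and the pilot are how you check.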